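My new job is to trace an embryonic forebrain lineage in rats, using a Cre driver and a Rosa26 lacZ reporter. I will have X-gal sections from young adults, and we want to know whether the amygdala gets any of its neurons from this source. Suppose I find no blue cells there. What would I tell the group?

I couldn't yet rule out that source. In mouse forebrain, unstained regions can contain real descendants, and I'll allow for that in rats. Good drivers label most adult mouse forebrain neurons, so I'll first confirm that Cre acts efficiently before amygdala neurons arise. Evidence that the reporter itself misses neurons is thin and varies by lab. I'll check ours against a separate, age-matched neuronal reporter cross, keeping lacZ for progenitors. Repeatable amygdala labeling will mean a contribution. Otherwise I'll tell them none was detected with this driver, age and reporter pair.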